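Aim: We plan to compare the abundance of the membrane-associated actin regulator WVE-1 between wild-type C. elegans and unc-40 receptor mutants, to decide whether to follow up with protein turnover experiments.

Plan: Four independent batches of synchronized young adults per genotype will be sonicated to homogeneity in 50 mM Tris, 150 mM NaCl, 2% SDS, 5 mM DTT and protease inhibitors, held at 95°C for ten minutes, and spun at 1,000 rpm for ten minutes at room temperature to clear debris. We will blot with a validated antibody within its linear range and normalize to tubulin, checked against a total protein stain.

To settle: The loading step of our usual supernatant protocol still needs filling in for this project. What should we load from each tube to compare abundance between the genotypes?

Our extraction conditions largely determine where WVE-1 will be after the spin. The worry with a membrane-associated actin regulator is that it could pellet with membranes or cytoskeleton. If losing UNC-40 changed its recruitment to either, a shift in location could then look like a change in abundance. That would matter in a mild detergent, but we are using 2% SDS with DTT at 95°C, which should dissolve membranes, take apart actin filaments and dissociate the WAVE complex. WVE-1 should end up in solution wherever it sat in the living worm.

Heating can aggregate very hydrophobic proteins with several membrane-spanning segments, but WVE-1 associates with membranes peripherally, so we have little reason to expect that here. The cuticle could shelter tissue from the buffer if worms remained intact, which sonicating to homogeneity takes care of. The spin is also gentle, and at room temperature the SDS will stay dissolved. We expect the pellet to hold mostly cuticle fragments and other insoluble debris, so loading it would be more likely to streak the lanes than to recover useful signal.

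Normalization could mislead us if tubulin differed in a mutant with defects in axon guidance and cell migration, but our total protein stain already checks for that. The validated antibody, linear detection range and four independent batches cover the other ordinary sources of error. We can therefore be quite confident that the supernatant represents whole-animal WVE-1 equally well in both genotypes, and that a reproducible difference would be a reasonable basis for turnover experiments.

We should go ahead with our usual protocol and load the cleared supernatant, using the same amount of total protein from each tube, with glycerol and tracking dye added. Around 20 micrograms per lane is reasonable if that falls within our established linear range. To match the loads, we should use a protein assay that tolerates both SDS and DTT, since they interfere with standard Bradford and BCA assays respectively.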